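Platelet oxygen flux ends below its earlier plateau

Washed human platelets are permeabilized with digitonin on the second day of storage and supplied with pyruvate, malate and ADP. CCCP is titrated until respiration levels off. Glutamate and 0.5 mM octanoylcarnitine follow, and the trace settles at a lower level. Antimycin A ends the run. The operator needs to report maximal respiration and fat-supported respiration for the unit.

Likely cause: Octanoylcarnitine at this concentration can depress uncoupled platelet respiration on NADH-linked substrates. The state with the most fuels can thus underestimate capacity. The fall alone does not show defective fat oxidation.

Remedy: Split a fresh aliquot between two chambers.

1. In the first, omit octanoylcarnitine. Supply pyruvate, malate, glutamate, succinate and ADP, titrate CCCP to peak flux, and subtract the antimycin-resistant rate. Report this as electron transfer capacity.
2. Keep the second coupled. Record flux with ADP and 0.1 mM malate, add octanoylcarnitine and then cytochrome c, and record it again. The increase measures fatty acid oxidation.

From the existing trace, keep the plateau before octanoylcarnitine, but label it NADH-linked capacity because succinate was absent. The late addition gives no measure of fatty acid oxidation capacity.

Confirmation: Evidence for this inhibition is thin, and its size and mechanism are unknown. Inject octanoylcarnitine or vehicle into matched uncoupled chambers. For each, compute 1 − (flux after/flux before), using antimycin-corrected values close to the injection. A loss beyond that with vehicle points to inhibition.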